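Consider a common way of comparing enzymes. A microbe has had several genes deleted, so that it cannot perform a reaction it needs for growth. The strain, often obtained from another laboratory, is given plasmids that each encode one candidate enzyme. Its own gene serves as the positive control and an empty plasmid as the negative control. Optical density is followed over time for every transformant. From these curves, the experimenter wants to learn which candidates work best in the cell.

Exponential growth gives OD(t) = OD(0) × exp(µt), so the slope of ln(OD) against time is the growth rate µ.

Now ask what sets µ. Let f(a) be the rate that enzyme activity a could support, and let C be the highest rate the rest of the cell allows. As a rough model,

µ = min(f(a), C).

Growth reports on the enzyme only while f(a) is below C. In a healthy host, C is near the wild-type rate. Unneeded deletions, or rearrangements from repeated Cre-loxP recycling, can lower it considerably.

If both a candidate and the native enzyme could support more than C, then µ(candidate)/µ(native) = C/C = 1, even when their activities differ many times over. The usual normalisation therefore cancels the very quantity we need to see. Exposing it takes a reference from outside the host:

recovery = µ(host with native gene)/µ(wild-type parent).

The procedure follows from this.

1. Review the host's construction for anything that might lower C. If it has been through repeated recycling and editing is easy, begin a replacement now.

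2. Grow the parent, the empty-vector host and the native rescue in the same assay medium, and calculate recovery. This is the step that matters most.

3. Suspect a low C if recovery falls far short of one and unlike enzymes share a rate. Plasmid burden and expression also affect recovery, so no exact threshold follows.

4. In that case, make only the necessary deletions with Cas9 in a healthy parent, using permissive medium, and cure the guide plasmids. The ratio does not identify the defect, so a single repair may fail.

5. Repeat the controls and retest every candidate, because their order at the ceiling was largely noise. If clustering persists, assay extracts to distinguish similar enzymes from insensitive growth.

6. Measure product and by-products before choosing, since neither appears in µ.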